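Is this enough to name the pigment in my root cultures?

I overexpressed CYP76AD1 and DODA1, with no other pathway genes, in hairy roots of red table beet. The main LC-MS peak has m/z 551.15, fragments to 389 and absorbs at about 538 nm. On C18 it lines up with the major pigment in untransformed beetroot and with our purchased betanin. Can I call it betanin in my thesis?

Yes, you can. The time to hesitate over those two genes is when a host that normally makes no betalains has to supply the sugar. In Nicotiana benthamiana without an added glucosyltransferase, the leading candidate is gomphrenin I, probably because a host enzyme glucosylates betanidin at position 6 instead of 5. That assignment has only modest support, and since the isomers look alike by mass and absorbance, people using that plant should check retention against both standards.

Your roots are red beet, however. They already have their own 5-O-glucosylation step and naturally make betanin. Boosting the earlier enzymes feeds that same route, and your retention match is just what it predicts. You have no reason to hunt down gomphrenin I.

Finish in the normal way. Show the sample and standard traces from the same batch, and report the column, gradient, retention time, absorbance maximum, precursor and fragment. If you see a smaller 551 peak slightly later, compare it with the isobetanin in your beetroot extract and integrate it separately.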